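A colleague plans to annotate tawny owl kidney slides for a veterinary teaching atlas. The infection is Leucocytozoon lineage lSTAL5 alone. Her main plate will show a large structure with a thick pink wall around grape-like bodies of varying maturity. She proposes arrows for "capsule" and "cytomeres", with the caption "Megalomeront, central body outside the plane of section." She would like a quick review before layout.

The caption explains away a central body that nobody has seen. In this host and lineage, apparent meronts can fill a blood vessel and give just this picture, so her "capsule" could be vessel wall. Very few birds underlie that knowledge, and in kidney just one cluster, but students would memorize any wrong label.

She should stain the adjacent section for smooth muscle actin and confirm that normal vessels label. She should read the wall itself and its encircling layers, ignoring nearby capillaries. On H&E, she should look for flat or cuboidal lining cells, erythrocytes and branches, then search further levels for the enlarged host nucleus.

Will that guarantee the right caption? It won't. How genuine megalomeronts stain is an open question, and even a convincing vessel might contain a fragmented one.

She should keep "megalomeront" if a central body appears within one enlarged cell. If none appears, and both actin and anatomy indicate a vessel, she should write "intravascular cluster consistent with meronts". Otherwise, the plate should carry a description without a stage.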